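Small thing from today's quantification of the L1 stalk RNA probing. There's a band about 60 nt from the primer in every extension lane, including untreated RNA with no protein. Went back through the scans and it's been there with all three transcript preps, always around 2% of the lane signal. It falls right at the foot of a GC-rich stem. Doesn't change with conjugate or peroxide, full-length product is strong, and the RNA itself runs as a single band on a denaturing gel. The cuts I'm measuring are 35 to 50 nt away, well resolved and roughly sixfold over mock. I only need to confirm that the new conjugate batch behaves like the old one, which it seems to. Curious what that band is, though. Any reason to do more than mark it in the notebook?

No, marking it in the notebook is enough. It's almost certainly a natural reverse transcriptase stop, where a small fraction of the enzyme stalls or falls off on meeting the GC-rich stem. That explains why it appears in untreated RNA, stays constant across transcript preps and ignores both conjugate and peroxide. Strong full-length extension and a single RNA band also give you no reason to suspect degradation.

At 2% of the lane and 35 to 50 nt from your cuts, it won't affect the batch comparison. When you finish the quantification:

- Record its position as a treatment-independent stop, probably structural, so nobody later mistakes it for a cleavage site.
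- Leave that position unscored, since a weak cut there would be hard to distinguish from the stop.
- Keep the same mock subtraction and normalisation for both batches, so the numbers stay comparable.

If you ever need to read that exact position, extending at 50 to 55 °C with a thermostable reverse transcriptase will probably reduce it. For today, if the new conjugate cuts at the same positions with similar intensities over mock, you have your confirmation and can start using it.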